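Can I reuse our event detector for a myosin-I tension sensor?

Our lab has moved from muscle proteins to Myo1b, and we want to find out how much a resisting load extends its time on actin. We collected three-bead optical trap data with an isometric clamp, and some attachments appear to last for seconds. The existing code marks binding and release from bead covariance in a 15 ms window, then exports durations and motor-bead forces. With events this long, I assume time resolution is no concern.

Long events are easy to see, but they also offer more time for a false ending. Under an isometric clamp, a fleeting covariance rise can be logged as release, even if the code insists on reaching the unbound peak. Just one interruption per attachment would halve your mean lifetime and could hide much of the tension sensing.

Add a pass over the raw event list that asks two questions about each gap. Is it under twice the window, which is 30 ms for you? Does motor-bead force stay away from baseline, judged against the mean and noise of long unbound stretches nearby? Unite the neighbors only when both answers are yes, so that real reattachments stay distinct. Afterward, apply the 30 ms dead time, account for it when fitting, and zero each force against the baseline after the final release.

These rises are known from cardiac myosin, so check whether Myo1b shows them by plotting proposed joins over force. Be cautious at low load or with slow feedback. Report the share joined, and see whether changing the limit or skipping the pass alters your conclusion.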